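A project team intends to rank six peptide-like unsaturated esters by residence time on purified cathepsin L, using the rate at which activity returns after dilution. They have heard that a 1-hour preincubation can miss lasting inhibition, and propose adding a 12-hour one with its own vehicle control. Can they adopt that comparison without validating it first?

Question 1. Is the extra preincubation ready to use?

Yes. Some of these esters stop cathepsin L within 30 minutes and permit recovery after an hour's contact, but hardly any after twelve. Comparing the two exposes inhibition that the short experiment overlooks, and that could upset the ranking.

Question 2. How should the two samples be compared?

Dilute each 100-fold into substrate, with reversible and irreversible reference inhibitors alongside. Divide the final steady rate by that of vehicle-treated enzyme kept equally long, since ageing alone removes over a third of the activity between samplings.

Question 3. Does an ester whose recovery disappears have the longest residence time?

That does not follow. Residence time is 1/koff, and the likelier reading is that this ester has become permanently attached and has no off-rate, although very slow release remains possible. A reversible aldehyde loses its recovery too. The team should rank the esters with substantial, stable recovery now, and set aside those with falling recovery for prolonged dialysis and mass spectrometry.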